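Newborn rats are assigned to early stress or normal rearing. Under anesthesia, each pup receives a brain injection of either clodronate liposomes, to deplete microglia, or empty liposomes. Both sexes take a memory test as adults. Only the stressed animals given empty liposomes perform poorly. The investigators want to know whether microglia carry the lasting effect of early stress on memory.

**Question 1. Do these groups show that stress alone impairs memory through microglia?**

No. Every impaired animal also experienced anesthesia, an injection and liposomes. Microglia engulf empty liposomes and can be altered by them in newborns, so stress might harm memory only alongside this second challenge. Clodronate removes the cells that respond to both. It could therefore prevent a deficit that would never have appeared without the experimental treatment.

**Question 2. Which groups and calculations would settle the matter?**

Run uninjected, saline, empty liposome and clodronate groups under both rearing conditions. Saline versus uninjected tests the procedure, and empty liposomes versus saline tests the vehicle. For each treatment and sex, calculate:

Stress effect = stressed mean − normally reared mean.

Subtract one treatment's stress effect from another's, and put a confidence interval on each of these interaction contrasts. A similar deficit in all three controls that shrinks with clodronate supports a microglial role in stress alone. A deficit only with empty liposomes suggests a vehicle interaction. One found with saline and empty liposomes, but absent from uninjected rats, implicates the procedure.

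**Question 3. What else needs checking, and what can be reported now?**

Examine microglia about 24 hours after saline or empty liposomes at every injection age. Include the percentage of unbranched cells, since average branching can hide a change, and count a shift in either direction. If ages are compared, match anesthesia where possible and confirm that the stress effect repeats across vehicle cohorts. Also establish how long depletion lasts and whether it impairs unstressed rats.

For now, report that stress impaired memory in rats given empty liposomes and that depletion prevented this, adding that the deficit may require liposomes or the procedure. That possibility rests on thin evidence, which is why it needs testing. It is less worrying if the deficit is already established in uninjected rats of the same sex and testing age.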